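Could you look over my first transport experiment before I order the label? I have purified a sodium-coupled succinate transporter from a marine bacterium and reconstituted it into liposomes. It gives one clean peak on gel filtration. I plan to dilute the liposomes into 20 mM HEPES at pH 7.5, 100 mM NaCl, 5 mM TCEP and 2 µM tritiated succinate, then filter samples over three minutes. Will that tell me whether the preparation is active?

The usual approach is to compare uptake with empty liposomes and call the protein dead if the counts match. In your buffer, healthy protein could give near-background counts. TCEP has three carboxylates on flexible arms, and you have 2,500 times more of it than succinate. It looks too bulky to bind, but two arms might occupy the site while the rest points into solvent.

Leave the reductant out if the protein tolerates that. Otherwise, use 5 mM β-mercaptoethanol or at most 0.5 mM TCEP.

On one liposome batch, compare initial rates with no reductant, with 0.1, 0.5 and 5 mM TCEP, and with 5 mM β-mercaptoethanol. Give each condition an empty-liposome blank. Match sodium, potassium and final pH, since TCEP hydrochloride acidifies buffers. Inhibition by TCEP alone argues against a redox effect, and rescue by extra succinate supports competition.

Adopt a condition that leaves the rate unchanged. The evidence for this inhibition comes from one transporter, so let your own titration set the limit before you judge the preparation.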